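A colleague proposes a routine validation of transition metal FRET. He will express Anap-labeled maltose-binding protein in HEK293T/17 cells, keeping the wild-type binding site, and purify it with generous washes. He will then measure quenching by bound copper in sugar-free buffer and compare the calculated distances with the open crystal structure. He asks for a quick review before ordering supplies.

Most people would begin just as he does, trusting washes to remove a sugar that binds with micromolar affinity, and perhaps adding ion exchange for safety. Yet this protein can come through both treatments reading closed and insensitive to maltose. The leading explanation, still unconfirmed, is a different ligand carried over from the cells. He could end up blaming FRET for a discrepancy as large as the entire conformational change.

The plan needs paired measurements with and without saturating maltose, each corrected against protein lacking the acceptor site. Ideally he should use two pairs. Maltose should deepen quenching at 295/237, which contracts by about 8 Å, and relieve it at 322/309, which extends by about 4 Å. Calculated movements may be a little smaller. If he sees that behavior, his wild-type pocket is suitable.

If the readings remain closed, he should move to W340A, which switches reliably. Its open reference requires no maltose, and its closed reference requires 10 mM, since 1 mM leaves more than a fifth unoccupied. I recommend approval with this test and fallback added.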